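To learn which sensors make a cell die after detecting double-stranded RNA, immunologists activate each pathway in turn. In HeLa cells, signalling from internal vesicles barely kills alone. It becomes lethal when a second sensor halts protein production and a protective protein runs out.

Electrophysiologists can similarly miss a hormone's inhibition of potassium channels in smooth muscle. Resting channels hardly open, and the hormone's own calcium signal opposes the inhibition. Holding calcium high beforehand reveals it. Both effects need a second condition in order to show.

**Exercise**

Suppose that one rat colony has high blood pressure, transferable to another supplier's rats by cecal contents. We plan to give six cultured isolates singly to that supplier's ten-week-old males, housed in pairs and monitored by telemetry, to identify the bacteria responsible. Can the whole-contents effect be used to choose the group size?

**Solution**

The effect size comes from a complete mixture, whereas the experiment tests components that may work only in combination. An isolate corresponds to the vesicle signal or the hormone, and its usual neighbours to the second sensor or the calcium. If the recipients lack those neighbours, a true driver could look inert at any sample size. Such misses occur in mice, possibly through absent partners or poor engraftment. In rats they are a suspicion to check.

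Unlike calcium, unknown partners cannot simply be added, so use the affected colony, where they may persist. Pilot an antibiotic that depletes the candidates, spares part of the community and keeps pressure normal after withdrawal. The mouse starting point is vancomycin at 0.25 g/L in water for two weeks, followed by eight daily gavages. Pilot single isolates in both kinds of recipient, including untreated and antibiotic-only affected rats. Calculate cage numbers to detect partial restoration of the gap between those two controls.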